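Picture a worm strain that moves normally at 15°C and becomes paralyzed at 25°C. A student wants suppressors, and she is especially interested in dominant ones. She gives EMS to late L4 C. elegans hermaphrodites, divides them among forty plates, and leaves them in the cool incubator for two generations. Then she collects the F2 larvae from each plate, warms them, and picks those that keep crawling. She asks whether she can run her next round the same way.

She can, and I want you to see why. When does the age of the treated parent get us into trouble? EMS leaves an ethyl group on guanine, and that base may be copied correctly several times before it causes a mutation. Treat an older parent, and the change may arise in just some cells of the F1 embryo. If you choose that F1 for its appearance, you may be choosing a mutation that never reached the germline. That is why we dose at about L2 when we pick dominant mutants in the F1.

Now, which generation did she warm? It was the F2. Any induced suppressor in those larvae arrived in a sperm or an egg made by an F1. It has been inherited once already, and it is present throughout the animal. Her interest in dominant alleles does not change that.

So she keeps her L4 parents. She singles the crawlers, retests their progeny at 25°C, and counts one line per original plate as independent, just as in any ordinary F2 screen.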